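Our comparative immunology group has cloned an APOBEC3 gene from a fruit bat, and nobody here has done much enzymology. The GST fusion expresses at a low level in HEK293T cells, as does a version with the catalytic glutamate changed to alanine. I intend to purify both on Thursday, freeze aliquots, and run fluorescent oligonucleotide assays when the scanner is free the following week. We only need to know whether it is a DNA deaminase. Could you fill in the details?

Move the purification to a day when you can also run the assay, and test the protein while it is still on the glutathione beads. A relative of your enzyme, human APOBEC3H haplotype I made as a GST fusion in insect cells, can become undetectable in activity assays after elution. It also fades on refrigerated beads. If yours behaves similarly, those aliquots could give you a false negative.

That unquantified observation concerns one construct, so treat this plan as a precaution for the bat protein.

1. Capture wild type and mutant side by side. Wash with cold PBS plus 250 mM NaCl, including 1% Triton X-100 at first and leaving it out at the end.
2. Set aside some resin to elute for comparison. Suspend the rest at 50% in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Without delay, pipette 18 µL per tube with a wide-bore tip, mixing before each withdrawal.
4. Supply 2 µL of 1 µM fluorescent oligonucleotide carrying one cytosine. Start with thymine before it, but try other neighbours, since your enzyme's preference is unknown.
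5. Begin with two hours at 37°C, shaking enough to prevent settling. Run the eluate alongside, matching protein amounts on a stained gel.
6. Remove the beads by centrifugation. Treat the liquid with uracil DNA glycosylase, then alkali, and separate it on a denaturing gel.
7. Correct for background and divide product by the sum of product and remaining substrate.

Require no product from the mutant or without glycosylase, and confirm recovery and cleavage using a uracil-containing oligonucleotide incubated with beads. For weak bands, use more or fresher resin and try RNase A in parallel, as RNA may inhibit the enzyme.

If only the beads work, you have a deaminase that probably suffers during elution. If both work, soluble protein is an option.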